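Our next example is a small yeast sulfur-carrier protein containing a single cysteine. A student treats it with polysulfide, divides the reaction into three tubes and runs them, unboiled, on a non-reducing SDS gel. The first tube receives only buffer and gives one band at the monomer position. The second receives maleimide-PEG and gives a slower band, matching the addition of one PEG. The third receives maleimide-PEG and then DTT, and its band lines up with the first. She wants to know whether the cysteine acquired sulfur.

When would we hesitate over a shift that DTT reverses? We would hesitate if polysulfide might have tied two subunits together. Such a sulfur bridge can break during labeling, leaving PEGylated monomers where there had been a covalent dimer. Labeled lanes alone cannot tell that history from a free persulfide.

But look at her first tube. That protein met polysulfide, never met the label, and ran as a monomer with no reducing agent present. There was no dimer for the labeling step to take apart. With just one cysteine, the protein cannot form an internal bridge either.

So we read this gel in the ordinary way. A plain thiol reacts with maleimide to give a thioether, which DTT does not cleave. A persulfide reacts through its outer sulfur, leaving a sulfur-sulfur bond between protein and PEG, and DTT cuts that bond. Her PEG came off, so she can conclude that the cysteine gained sulfur, as a persulfide or a longer chain. We allow both because the gel does not count sulfur atoms.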